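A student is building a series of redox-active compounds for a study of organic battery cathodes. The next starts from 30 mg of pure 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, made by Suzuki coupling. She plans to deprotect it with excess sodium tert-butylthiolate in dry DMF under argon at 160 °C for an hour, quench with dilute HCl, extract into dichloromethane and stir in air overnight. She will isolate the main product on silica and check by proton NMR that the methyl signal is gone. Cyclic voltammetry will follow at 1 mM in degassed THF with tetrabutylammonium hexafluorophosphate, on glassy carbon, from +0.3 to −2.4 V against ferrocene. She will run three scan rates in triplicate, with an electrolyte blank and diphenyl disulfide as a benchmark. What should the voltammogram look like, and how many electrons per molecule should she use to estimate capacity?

The intended product is a cyclic disulfide, a dibenzo[1,2]dithiin, which should take two electrons to open to the dithiolate. On glassy carbon, it should give a broad reduction, perhaps between −1.5 and −2.1 V, and a reoxidation at a much more positive potential. The tethered sulfurs favour reclosure, which also makes oligomers a minor worry during air oxidation. Incomplete deprotection would show in the NMR.

The larger risk comes earlier. Thiolate demethylation works on simple aryl methyl sulfides because the liberated thiolate has nothing nearby to attack. Here, the first one formed sits beside the carbon bearing the other methylthio group. At 160 °C it could displace methanethiolate and close a five-membered ring, giving 2,8-di(2-naphthyl)dibenzothiophene. Although the ring under attack is unactivated, the reaction is intramolecular and forms an aromatic system, so it could well outrun the second demethylation.

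That product would survive air and silica, lack a methyl signal and show the same symmetry and aromatic proton count as the disulfide. Its voltammogram would probably be empty until near the negative limit, where a one-electron aromatic reduction might appear, useless for a cathode. The blank, benchmark and replicates would validate the measurement without revealing that the compound was wrong.

She should therefore run the sequence on about 3 mg first and obtain an APCI mass spectrum of the main product, looking for C₃₂H₂₀S₂ at a neutral mass of 468 or C₃₂H₂₀S at 436. The former justifies committing the rest and using two electrons, or about 114 mAh per gram. The latter, which seems more likely, means that no disulfide capacity applies and the remaining precursor should be kept out of these conditions.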